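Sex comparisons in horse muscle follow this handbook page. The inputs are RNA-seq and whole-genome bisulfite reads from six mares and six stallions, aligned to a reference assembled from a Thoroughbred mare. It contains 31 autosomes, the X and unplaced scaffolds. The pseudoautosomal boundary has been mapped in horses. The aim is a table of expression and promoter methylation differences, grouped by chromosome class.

1. Accept the chromosome labels. Y sequence gets built into an X or autosome when the sequenced animal is male, and local depth by sex is then needed to find it. A mare has no Y to misplace.

2. Group genes as autosomal, pseudoautosomal or X-specific by their coordinates, since the boundary comes from this species.

3. Apply the usual coverage filters and compare the sexes within each group. Report X-specific genes separately, because methylation in mares averages an active and an inactive X.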